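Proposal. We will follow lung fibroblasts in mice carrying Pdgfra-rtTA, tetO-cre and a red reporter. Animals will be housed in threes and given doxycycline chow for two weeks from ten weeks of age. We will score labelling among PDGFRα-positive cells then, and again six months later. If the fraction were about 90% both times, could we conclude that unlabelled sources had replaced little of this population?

Review. Tracing can mislead when the label reaches only some of its targets, as when small tracer injections skip the earliest-born cortical neurons and get them misclassified. Doxycycline chow raises that concern in newborns, which reportedly label poorly unless injected, probably because too little drug comes through milk.

That shortfall requires a nursing mother between the food and the animal being labelled. These mice are long weaned and will eat the drug themselves. Substantial replacement from unlabelled sources would dilute the red fraction, so a steady 90% would support your conclusion. Go ahead with the chow as proposed.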